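A brain histologist would ordinarily take a dividing NG2-positive cell for a precursor of myelin-making cells. However, dividing immune cells called microglia can also carry NG2, and irradiation increases their division, inflating the count. In general, changing a tissue's state can end a marker's exclusivity.

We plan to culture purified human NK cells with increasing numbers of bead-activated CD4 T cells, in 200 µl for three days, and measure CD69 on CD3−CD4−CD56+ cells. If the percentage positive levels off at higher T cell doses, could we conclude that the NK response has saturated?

Again, a marker assigns identity under altered conditions.

| Part | Brain | Co-culture |
|---|---|---|
| Marker | NG2 | CD3 |
| Assumed owner | Precursors | T cells |
| Other bearer | Microglia | NK cells |
| Their fate | Wrongly included | Wrongly excluded |

NK cells can acquire CD3 by contact (about 6–40% of them) and stain dimly for CD4. The gate therefore probably removes responders, and could create a plateau if losses grow with dose.

Adding a stain solves the brain problem, but CD56 is shared with some T cells. Instead, check NK purity and label before mixing with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash. At every dose, measure CD69 on live CFSE-positive singlets, keeping CD3-positive and CD4-dim cells.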